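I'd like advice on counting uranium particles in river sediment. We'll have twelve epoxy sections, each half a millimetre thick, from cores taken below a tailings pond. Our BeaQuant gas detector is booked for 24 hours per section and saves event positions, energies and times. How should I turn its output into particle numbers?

You will be counting featureless dots in a mixture, and such counts run high when something else makes dots too. In automated pollen scoring, stained blobs, probably expelled cytoplasm, pass for viable grains and inflate viability.

Your extra dots can come from air pockets, which give weak signals in sections thicker than about 100 µm, probably by discharging under the detector's high voltage. The sediment would seem richer in particles than it is.

Don't rely on spectra, or on repositioning the section, since its pockets go along. Thin below 100 µm if you can, and remove dust. Then sort each spot's events into hourly bins, first hours included. A rise to a plateau suggests a pocket, and a decline suggests dust or electronics. Leave spots with very few counts unresolved, and report the steady ones as particles.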